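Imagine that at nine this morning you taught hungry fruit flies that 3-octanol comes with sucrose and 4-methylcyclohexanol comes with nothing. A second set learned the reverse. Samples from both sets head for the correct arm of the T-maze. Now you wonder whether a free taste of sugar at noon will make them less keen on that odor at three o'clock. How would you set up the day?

Most of you would reload the maze and switch off the odors. You would probably see no loss, and conclude that free sugar does nothing. But where you serve it matters enormously.

At noon, tip the flies into agar vials like those they have been starving in, lined with dried sucrose paper. Give controls plain paper. Add no scent, because even an unfamiliar one shields the memory. After five minutes, move everyone back to sugar-free agar.

At three, test them. Subtract wrong choices from correct choices, divide by the total, and average your two reciprocal sets. Collect at least ten such replicates per condition. Controls should remember, while the sugar group should show less approach, sometimes none.

Is that just because the vial differs from the training site? No, since it also works when flies are trained in vials. We do not know what makes the vial special, and the evidence comes from one laboratory, so check any other container against it. And remember that a fly that stops approaching has not necessarily had its memory erased.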